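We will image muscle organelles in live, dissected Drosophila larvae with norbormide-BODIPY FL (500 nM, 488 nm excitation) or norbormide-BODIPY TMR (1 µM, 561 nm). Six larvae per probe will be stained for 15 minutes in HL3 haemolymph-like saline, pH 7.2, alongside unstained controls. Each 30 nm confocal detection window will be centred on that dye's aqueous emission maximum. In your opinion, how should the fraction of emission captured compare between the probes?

The windows are centred on aqueous maxima, but the larvae will sit in HL3, so could its salts and sugars move the spectra? A shift would have to approach 10 nm to matter much in a 30 nm window. BODIPY dyes are largely insensitive to ionic strength and to pH near neutrality, and even entering membranes usually moves their peaks by only a few nanometres. The saline should therefore make no meaningful difference.

I would expect broadly comparable fractions, roughly half of each probe's emission. FL should be modestly ahead, because its band is narrower and the TMR window's blue edge will lose some light where the 561 nm laser line is blocked.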